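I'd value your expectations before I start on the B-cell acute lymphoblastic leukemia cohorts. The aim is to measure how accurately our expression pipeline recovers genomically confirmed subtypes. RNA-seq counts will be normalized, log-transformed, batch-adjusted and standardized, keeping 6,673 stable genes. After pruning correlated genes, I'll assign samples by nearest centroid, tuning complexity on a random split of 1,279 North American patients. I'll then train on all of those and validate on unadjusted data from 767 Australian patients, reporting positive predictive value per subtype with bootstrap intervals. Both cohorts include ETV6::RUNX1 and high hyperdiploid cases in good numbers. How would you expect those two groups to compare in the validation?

I picture an ETV6::RUNX1 blast, whose fusion transcription factor continuously imposes a distinctive programme. Hours in a transport tube will induce stress genes but shouldn't erase that identity. A high hyperdiploid blast keeps its extra chromosomes too, but these give modest dosage shifts, roughly 1.5-fold for a trisomy, and the gains vary between patients. Its signature is more easily blurred by normal marrow or by unadjusted cohort differences.

Could the ranking just reflect nearest-centroid classification? That method favours compact groups, and pruning correlated genes may discard some dosage signal. Another algorithm might narrow the gap, but reversing it would require overcoming real biological overlap, which I think unlikely.

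Positive predictive value depends on which other cases get drawn in. ETV6::RUNX1-like cases will attract fusion calls, but they are uncommon relative to true fusions. The hyperdiploid centroid can attract near-haploid cases, their doubled clones and other leukemias with chromosome gains.

I expect both groups to validate well, with ETV6::RUNX1 ahead, at roughly 90% or better, and high hyperdiploidy somewhat lower, roughly 80–90%. The intervals may overlap, particularly if ETV6::RUNX1-like cases count as errors. Your design should measure this fairly, provided that the Australian data receive the same log transformation and compatible scaling.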